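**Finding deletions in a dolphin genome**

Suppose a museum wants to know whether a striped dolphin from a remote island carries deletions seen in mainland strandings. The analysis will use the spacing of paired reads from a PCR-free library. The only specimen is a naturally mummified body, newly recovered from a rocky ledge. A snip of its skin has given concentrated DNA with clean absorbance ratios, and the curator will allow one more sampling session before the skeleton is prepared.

Readings like these arise because skin is packed with cells whose DNA remains measurable after breaking into pieces. Exposure on the ledge has probably caused many such breaks, and concentration does not register them. Short fragments make short inserts, which map poorly around repeats and weaken deletion calls. The dried muscle underneath can retain longer molecules, although its extracts are poorer in amount and purity.

Use the remaining session to remove deep muscle from below and behind the dorsal fin. Freeze it in a bag at −20 °C, omitting ethanol, which tends to give a worse result for this tissue. Since yield fluctuates and there will be no second chance, take enough to extract several times. Reserve some skin in 96% ethanol.

Support for this choice is limited and varies among laboratories. Verify it by obtaining a DNA integrity number for each tissue, and submit the most intact extract that also satisfies the facility's other requirements. Disregard poor absorbance ratios as sole grounds for rejection under about 20 ng/µL. Confirm host content with a shallow run before sequencing deeply for deletions.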